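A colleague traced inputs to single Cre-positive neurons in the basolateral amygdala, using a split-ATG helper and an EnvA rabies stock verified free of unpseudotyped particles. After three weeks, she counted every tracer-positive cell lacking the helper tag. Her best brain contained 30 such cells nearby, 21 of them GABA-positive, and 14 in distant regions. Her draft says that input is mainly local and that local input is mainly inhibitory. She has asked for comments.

Taken at face value, these counts credit the starter with neighbours that may never have contacted it. Cre-independent TVA expression lets tracer directly enter cells whose tag is undetectable, despite the split ATG and clean stock. Such cells can be as numerous as one starter's local inputs, whereas distant regions stay clean.

Both claims need several no-Cre animals, given the same batches and doses at the same coordinates, sampled identically and also kept for three weeks. She should verify that labelling stays local and compare its spread with hers.

Across animals, she should subtract the mean control count from the mean local count and divide by the mean distant count, bootstrapping both groups. Then she should test each brain against the highest control count, Bmax. Here, local dominance requires (30 − Bmax)/14 to exceed 1, so Bmax must be below 16. For inhibition, she should assign all background to the GABA-positive cells: (21 − Bmax)/(30 − Bmax) exceeds half only for Bmax below 12.

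Until then, 30/14 is an upper estimate of the transsynaptic labelling ratio, and the claims should come out.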